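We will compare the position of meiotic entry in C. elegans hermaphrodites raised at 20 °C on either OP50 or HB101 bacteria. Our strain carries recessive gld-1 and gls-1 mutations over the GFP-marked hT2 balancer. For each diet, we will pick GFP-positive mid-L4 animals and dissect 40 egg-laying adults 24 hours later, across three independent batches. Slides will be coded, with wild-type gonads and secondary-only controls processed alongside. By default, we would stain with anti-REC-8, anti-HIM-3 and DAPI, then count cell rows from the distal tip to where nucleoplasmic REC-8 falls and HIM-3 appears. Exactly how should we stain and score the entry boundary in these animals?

The right markers depend on which animals you are dissecting. With the usual GFP-marked hT2, balancer homozygotes die, so your GFP-positive, egg-laying adults are heterozygotes. The abnormal germlines of homozygous mutants, which could make a single boundary misleading, should not arise. A subtle dosage effect is possible, but both diets share the genotype, so the comparison holds for this background.

The balancer itself disrupts pairing and recombination and could extend the region of crescent-shaped nuclei. However, HIM-3 loads onto chromosome axes without requiring synapsis, so your boundary does not depend on that. Its GFP is mainly pharyngeal and will not obscure the distal gonad. Diet can alter developmental rate and nuclear packing, but picking at mid-L4 limits age differences, and cell rows are a suitable measure of position. REC-8 persists on meiotic chromosomes, which is why you should score loss of the nucleoplasmic signal, as you propose.

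Dissect in buffer with levamisole and fix promptly, using your established conditions for these antibodies. A typical sequence is about 3% formaldehyde for 10 minutes, cold methanol for 5 minutes, blocking, both primaries overnight at 4 °C, and then cross-adsorbed secondaries and DAPI. Process both diets together, since fixation affects how much soluble REC-8 remains.

Collect z-stacks through one intact distal arm per animal at fixed settings. Counting from the distal tip, call entry at the first row in which more than half the nuclei have lost nucleoplasmic REC-8 and show chromosomal HIM-3. The markers normally overlap over a few rows, so apply that rule consistently on the coded slides, and include batch in the comparison of diets.

I see little risk that the strain or processing will create a false diet effect. Go ahead with your default REC-8, HIM-3 and DAPI staining and row counts, reporting the result as applying to balanced heterozygotes.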